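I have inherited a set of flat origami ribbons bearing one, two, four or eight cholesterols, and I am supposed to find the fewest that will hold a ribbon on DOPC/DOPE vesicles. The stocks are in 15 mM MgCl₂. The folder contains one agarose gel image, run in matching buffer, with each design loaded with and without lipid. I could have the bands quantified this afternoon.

Those numbers could make one cholesterol look sufficient when magnesium is actually sticking DNA to lipid. Extra NaCl would disperse in the wells, so I need magnesium gone everywhere. I will filter-exchange the ribbons into 50 mM HEPES, 500 mM NaCl, pH 7.6, make matching vesicles, and cast and run an ice-cooled gel in magnesium-free 0.5× TAE. The fractional loss of free band gives binding. Other groups have had mixed outcomes, so I will check that the ribbons look folded by microscopy and that cholesterol-free ones stay unshifted at maximum lipid.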